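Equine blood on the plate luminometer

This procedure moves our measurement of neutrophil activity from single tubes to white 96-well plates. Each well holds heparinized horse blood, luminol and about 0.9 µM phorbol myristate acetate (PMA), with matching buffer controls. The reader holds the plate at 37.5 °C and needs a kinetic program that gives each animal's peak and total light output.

1. Program readings every 5 minutes for at least 90 minutes. Horse blood peaks around 50–60 minutes under these conditions.
2. Replace any 30-minute template. It suits mammals that peak at 10–15 minutes, but stops while equine signals are climbing, understating both peak and total.
3. Run a few horses first and confirm that every stimulated curve falls, because the timing rests on limited evidence and could shift in plates.
4. Lengthen the program if a maximum lies among the final readings, since the true peak may come later.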